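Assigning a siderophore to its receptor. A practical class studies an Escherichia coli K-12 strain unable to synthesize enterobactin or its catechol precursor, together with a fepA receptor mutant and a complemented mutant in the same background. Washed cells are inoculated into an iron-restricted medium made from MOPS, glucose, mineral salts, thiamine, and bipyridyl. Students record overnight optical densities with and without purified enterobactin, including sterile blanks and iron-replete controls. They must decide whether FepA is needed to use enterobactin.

Growth in an untreated culture reflects every usable iron source in the medium, including any that arrived with the nutrients. This matters when a recipe contains casamino acids, which can supply catechol-like carriers. In siderophore-null staphylococci, these can support a parent while its catechol-uptake mutant fails. Whether other genera respond similarly has to be tested.

The class medium is made entirely from defined chemicals and contains no protein hydrolysate. That source of carriers is therefore absent, and the standard comparison applies.

Begin by subtracting the appropriate sterile blank from every reading. Confirm that the iron-replete cultures all grew well, as this establishes that each strain can thrive on the nutrients provided. Next, calculate the response of each strain as its corrected OD with enterobactin minus its corrected OD without enterobactin, and average over independent cultures. A substantial response that falls in the fepA mutant and recovers on complementation shows that FepA is needed for normal use of enterobactin. Students can draw that conclusion directly from the cultures already measured.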